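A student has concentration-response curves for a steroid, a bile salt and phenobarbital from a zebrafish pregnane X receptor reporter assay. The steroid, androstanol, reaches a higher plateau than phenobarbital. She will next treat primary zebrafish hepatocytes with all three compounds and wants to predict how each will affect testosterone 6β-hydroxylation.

**What can her curves predict?** They roughly locate the inducing concentrations but can misrank maxima. Steroids and bile salts may underperform because hepatocytes clear them, although this explanation is untested.

**Which compound should she expect to lead?** She should provisionally expect phenobarbital, at about double androstanol's activity, even though fish lack the constitutive androstane receptor.

**How should she check?** She should expose hepatocytes for 48 hours to concentrations bracketing each reporter midpoint, extend phenobarbital to about 3 mM, confirm viability, and rank the fitted enzyme plateaus.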